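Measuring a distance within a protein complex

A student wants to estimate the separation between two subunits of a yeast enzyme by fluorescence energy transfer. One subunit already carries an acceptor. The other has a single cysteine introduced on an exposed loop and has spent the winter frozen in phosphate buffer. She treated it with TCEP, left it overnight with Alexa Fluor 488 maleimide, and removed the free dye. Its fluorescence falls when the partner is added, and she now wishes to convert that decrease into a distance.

Energy transfer reports on the dye wherever it is attached, and maleimides attach slowly to amines as well as rapidly to thiols. An exposed cysteine may pair into a disulfide dimer that survives TCEP. Overnight incubation then labels lysines, and the calculated distance blends several unintended positions.

The student should therefore first run untreated and reduced protein on nonreducing SDS-PAGE. She should start with 10 mM DTT for 30 minutes at room temperature, adjusting until the band at twice the monomer mass disappears. TCEP resistance is documented in cytochrome b5 and may not extend to her subunit, but TCEP is acceptable only if it passes this test.

She should then reduce a fresh batch, desalt thoroughly because DTT consumes maleimide, and immediately add a fivefold molar excess of dye for two hours at room temperature near pH 7.4. After cleanup, there should be about one dye per protein. Tryptic digestion and tandem mass spectrometry must place it on the cysteine alone before any distance is assigned to that loop.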